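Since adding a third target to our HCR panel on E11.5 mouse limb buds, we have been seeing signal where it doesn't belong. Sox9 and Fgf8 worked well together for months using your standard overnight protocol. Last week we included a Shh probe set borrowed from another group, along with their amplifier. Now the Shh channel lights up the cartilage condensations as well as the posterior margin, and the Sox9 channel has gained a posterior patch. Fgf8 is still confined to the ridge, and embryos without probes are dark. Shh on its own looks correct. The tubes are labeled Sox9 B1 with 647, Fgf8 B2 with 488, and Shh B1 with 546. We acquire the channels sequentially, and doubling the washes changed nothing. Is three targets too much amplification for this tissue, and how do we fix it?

Three targets is fine for this tissue. The problem is that Sox9 and Shh both use B1. Hairpins recognize the initiator rather than the gene, so B1-647 and B1-546 both assemble on both probe sets, putting both patterns in both channels. Fgf8 is unaffected because it has B2 to itself. Neither washing nor sequential acquisition can help, because both dyes really are in both places.

The fix is to reorder the Shh probes with an unused initiator, such as B3, and buy B3 h1 and h2 hairpins in 546. Changing the amplifier alone won't work, since the initiator is built into the probes. Leave Sox9 and Fgf8 as they are, and omit the borrowed B1-546 completely. Your usual conditions should carry over, typically 60 nM of each hairpin, heated separately to 95°C for 90 seconds and cooled in the dark for 30 minutes before mixing.

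The labels and your Shh-only result are enough to justify ordering now. If you want confirmation, hybridize one embryo with only Sox9 probes and amplify with only B1-546. The condensations should light up in 546 with no Shh probe present.

While you wait, run Sox9 with Fgf8 on one limb bud and Shh with Fgf8 on the opposite bud from the same embryo, in separate tubes throughout. That gives you a stage-matched comparison with the ridge as a shared landmark. I would repeat the existing triple stains rather than try to unmix them, although their Fgf8 channel is still usable.

When the new set arrives, run Shh alone beside the triple. Shh should stay in the posterior mesenchyme, and the extra patch should disappear from 647. For future borrowing, keep a shared list of probe sets by initiator, and check that each target in a panel has its own initiator as well as its own dye.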